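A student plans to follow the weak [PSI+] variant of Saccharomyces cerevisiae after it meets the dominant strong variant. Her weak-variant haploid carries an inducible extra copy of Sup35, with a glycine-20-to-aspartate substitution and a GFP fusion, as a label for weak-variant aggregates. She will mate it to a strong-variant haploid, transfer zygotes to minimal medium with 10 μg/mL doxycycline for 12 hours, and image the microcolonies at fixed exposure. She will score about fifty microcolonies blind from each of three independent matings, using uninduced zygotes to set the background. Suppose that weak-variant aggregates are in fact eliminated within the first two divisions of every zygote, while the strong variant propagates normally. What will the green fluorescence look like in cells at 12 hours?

The fluorescence reports where the fusion protein goes. Doxycycline drives its production whether or not weak-variant aggregates survive, so losing those aggregates changes the distribution of the signal without switching it off. Foci require a template that can recruit the fusion.

The main concern is that strong-variant aggregates might recruit it too. A wild-type Sup35 fusion would decorate either variant and give foci regardless of the competition's outcome. However, residue 20 lies within the tightly packed amino-terminal core of the strong variant, where replacing glycine with a larger, charged aspartate should strongly hinder incorporation. Variants fold this region differently, which provides a sound basis for selective labelling. To change the reading, residual incorporation would have to concentrate enough GFP to stand out against the soluble pool, and that is unlikely for a poorly compatible substrate.

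A second possibility is that labelled weak aggregates linger, or that extra Sup35 nucleates new ones. Twelve hours allows roughly four to six divisions in minimal medium, so elimination within the first two leaves time for released protein to disperse and for newly made fusion to dominate. Overexpression can induce aggregates, particularly in cells carrying [PIN+], but over this interval it would more plausibly affect occasional cells than whole microcolonies.

The cells should therefore show diffuse green cytoplasmic fluorescence above the uninduced background, with few or no foci and darker vacuoles. They will still carry strong [PSI+], but its aggregates will be essentially unlabelled. Induced diploids carrying only the strong variant would provide the matching diffuse reference, while diploids carrying only the weak variant would show what retained aggregates look like.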